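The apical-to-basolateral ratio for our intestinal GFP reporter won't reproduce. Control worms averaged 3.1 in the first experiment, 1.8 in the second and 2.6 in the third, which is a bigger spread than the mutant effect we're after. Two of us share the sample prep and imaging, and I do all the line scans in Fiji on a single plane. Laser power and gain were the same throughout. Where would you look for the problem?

My best bet is sample prep, since squashed or deteriorating worms can lose apical contrast. First split the ratios by who prepared them, then check these:

1. Mounting may differ. Have both people mount worms from one plate, and compare fresh with 30 minutes later. Standardize pads, anesthetic and age, and image within 15 minutes.
2. Focal plane and orientation change the ratio. Take short stacks of the same gut cells and measure at mid-lumen.
3. Background strongly affects the dim basolateral value. Remeasure existing images blind, subtracting background and using wide lines that avoid granules.
4. Apical pixels may be saturated. Check the histograms and lower the laser if needed.

If variation persists, image mutants and controls together, normalize within each session, and treat experiments as your replicates.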